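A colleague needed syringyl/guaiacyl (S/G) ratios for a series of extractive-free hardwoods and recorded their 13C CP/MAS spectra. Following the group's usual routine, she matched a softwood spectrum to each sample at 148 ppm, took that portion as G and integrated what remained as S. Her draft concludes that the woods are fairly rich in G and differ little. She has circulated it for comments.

Recalculate the ratios by constrained peak fitting before drawing either conclusion. Subtracting softwood tends to cut S/G by about half and squeeze the samples together, so both findings could come from the processing, although the ranking will probably survive. Softwood lignin carries a shoulder near 153 ppm that hardwood G lignin apparently does not match, and subtracting it likely strips out true S intensity.

The existing spectra will do. Describe a typical one with pseudo-Voigt components at 153 ppm for S and at 148.5 and 146.5 ppm for G, including overlapping neighbors. After a slight refinement, fix every position, width and shape, and fit the whole series by amplitude alone. S/G is the 153 ppm area divided by the sum of the G areas. Run the procedure about seven times, with starting Gaussian fractions from 90% to 10%, and give the mean and standard deviation.

Expect better agreement with HSQC and pyrolysis mass spectrometry. Not every laboratory finds the same, so the revision should include an HSQC check on several samples.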